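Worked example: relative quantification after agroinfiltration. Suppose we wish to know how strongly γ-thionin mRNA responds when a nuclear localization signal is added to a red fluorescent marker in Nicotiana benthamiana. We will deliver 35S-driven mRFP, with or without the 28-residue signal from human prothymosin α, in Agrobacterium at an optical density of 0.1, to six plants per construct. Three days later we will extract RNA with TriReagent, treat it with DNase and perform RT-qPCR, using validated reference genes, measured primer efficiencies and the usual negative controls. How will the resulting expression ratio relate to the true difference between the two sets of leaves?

The detail to notice is that both sets of leaves receive Agrobacterium and mRFP, so defence responses to infiltration or to the marker itself are shared, and the comparison isolates the effect of adding the signal. Might the response be peculiar to nuclear mRFP? That would matter for a claim about all foreign nuclear proteins, but our question concerns this marker, and the answer cannot bias the measurement.

With genomic DNA removed, stable references and measured efficiencies, the normalised ratio will estimate the true fold difference in γ-thionin mRNA at day three, within biological and technical error. We report the efficiency-corrected ratio with a confidence interval calculated on the log scale, treating the six plants per construct as replicates.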